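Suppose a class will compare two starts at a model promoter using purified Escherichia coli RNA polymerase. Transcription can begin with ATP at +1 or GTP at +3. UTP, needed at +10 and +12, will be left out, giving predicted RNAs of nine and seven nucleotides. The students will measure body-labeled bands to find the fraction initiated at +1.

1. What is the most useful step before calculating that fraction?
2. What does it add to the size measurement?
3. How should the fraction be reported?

1. Identify the nine-nucleotide band's 5′ end by repeating the reaction with γ-32P GTP and no phosphatase treatment. Internal residues lose their γ phosphate, so the label marks RNA begun with GTP. Match the conditions to the body-labeled reaction, and include controls with inactive enzyme and with all four nucleotides.

2. It reveals downstream RNA that size would credit to +1. A +3 chain that got past +10 and stalled before +12 would also contain nine nucleotides. Such an overlap in length occurs with respiratory syncytial virus polymerase on one naked RNA template, probably through read-through, though perhaps through slippage. That finding does not establish it for the bacterial enzyme, which is why the class should test for it.

3. First use the two bands' body-label ratio to confirm that the exposure could reveal γ label in the longer one. If none appears, report the fraction as +1 initiation, corrected for labeled residues per product. If label appears, or the exposure is too weak, state that +1 initiation is no greater than that fraction.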